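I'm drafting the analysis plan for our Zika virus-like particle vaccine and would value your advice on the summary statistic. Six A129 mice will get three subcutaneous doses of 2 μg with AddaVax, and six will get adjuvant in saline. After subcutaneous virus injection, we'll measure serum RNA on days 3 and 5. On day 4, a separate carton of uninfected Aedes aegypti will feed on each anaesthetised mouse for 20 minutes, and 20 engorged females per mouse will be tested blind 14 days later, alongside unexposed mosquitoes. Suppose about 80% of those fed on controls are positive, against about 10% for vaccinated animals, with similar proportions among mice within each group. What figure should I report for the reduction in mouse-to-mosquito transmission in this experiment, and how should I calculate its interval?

Your endpoint is the proportion of engorged mosquitoes that become infected, so the natural comparison is a risk ratio. The main thing that could distort its interval is that mosquitoes fed on one mouse share that animal's viraemia. You have six independent units per arm, and treating them as 120 could overstate precision. With similar proportions among mice, the extra variation should be modest, and it won't move the point estimate.

I also considered the needle challenge, since saliva and delivery into the skin can alter the height and timing of viraemia. That could matter when extrapolating to infection by bite. To bias your comparison, though, it would have to be applied differently between arms, and both receive the same injection. The step you are measuring uses real feeding on live animals, and 80% positivity shows that the controls were amply infectious on day 4. It is no reason to adjust the figure.

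I would report an 87.5% relative reduction, about 88%, calculated as 1 − (0.10/0.80), alongside the absolute drop of 70 percentage points and all twelve individual proportions. Describe it as the reduction in mosquito infection after feeding on day 4 following subcutaneous challenge.

For the interval, calculate each mouse's proportion, then the mean and standard deviation in each arm. The standard error of the log ratio is the square root of the sum, over both arms, of SD²/(6 × mean²). Take the log ratio plus or minus t times that error, using Welch degrees of freedom, which will be near five here. Exponentiate the limits and subtract each from one. This also accommodates individual mice with no positive mosquitoes. If the scatter among mice is about what binomial sampling alone gives, expect a 95% interval of roughly 74% to 94%.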